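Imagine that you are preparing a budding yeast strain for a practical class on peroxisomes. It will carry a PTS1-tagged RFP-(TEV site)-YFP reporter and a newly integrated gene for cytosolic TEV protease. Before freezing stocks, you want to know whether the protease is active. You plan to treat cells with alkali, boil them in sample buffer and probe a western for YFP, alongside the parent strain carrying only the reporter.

1. When can a blot of this kind mislead?

It can mislead when the amount of intact reporter is used to rank import speed. Fast and slow tags can look equally cleaved, at least on an unmeasured blot of this one reporter, although RFP imaging tells them apart. For ranking, you would compare peroxisomal with cytosolic RFP and confirm without protease.

2. Does that difficulty affect the question being asked here?

It does not. You only want to know whether the protease cuts, and a blot shows that directly. The answer is the same wherever in the cell the cutting takes place and however quickly the reporter is imported. Neither microscopy nor a pigment assay is needed.

3. What result would justify freezing the strain?

Look for a YFP-containing fragment of the predicted size in the new strain, with the parent showing full-length reporter and lacking that fragment. The parent controls for breakdown by the yeast's own proteases. If you see that pattern, conclude that TEV protease is active and freeze the stocks.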